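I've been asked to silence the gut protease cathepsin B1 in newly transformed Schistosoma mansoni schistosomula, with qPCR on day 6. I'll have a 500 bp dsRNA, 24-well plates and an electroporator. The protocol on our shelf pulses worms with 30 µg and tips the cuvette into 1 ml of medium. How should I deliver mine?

That protocol contains two treatments: a brief, dramatic one and a long exposure to the leftovers. When two treatments always travel together, the conspicuous one gets the credit, whichever does the work. Here the leftovers make a full soaking dose. If I copied the pulse and rinsed afterwards, I could lose the silencing and blame my construct.

In these young worms, long dsRNA can act mainly through continued soaking, probably because they swallow it almost immediately. Pulsing and washing gives only 0–15% knockdown of gut transcripts and about 50% of tegument ones, while soaking alone exceeds 75% for both.

So I'll skip the pulse and keep about 400 worms for six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA. Results differ between labs, so I'll first pilot this against an irrelevant dsRNA.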